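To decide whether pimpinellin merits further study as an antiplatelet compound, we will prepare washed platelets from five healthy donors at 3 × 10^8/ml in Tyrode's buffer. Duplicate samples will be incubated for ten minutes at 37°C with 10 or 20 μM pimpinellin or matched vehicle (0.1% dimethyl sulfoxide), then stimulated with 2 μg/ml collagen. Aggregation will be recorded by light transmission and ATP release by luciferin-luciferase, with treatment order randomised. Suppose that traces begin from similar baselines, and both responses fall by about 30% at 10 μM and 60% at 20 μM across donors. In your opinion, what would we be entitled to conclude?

Light transmission rises as platelets clump, while luminescence reports extracellular ATP through a working luciferase. If pimpinellin had no antiplatelet action, it might still dim the luminescence by inhibiting the enzyme or absorbing light. However, this furanocoumarin absorbs mainly in the ultraviolet, and luciferase inhibition would leave aggregation intact. Matching falls in two physically different readouts would require two coincident artefacts. An ATP standard added with the compound would confirm the size of the secretion effect.

Membrane damage could reduce both responses, but explaining a 60% fall would require injury to a substantial share of the platelets. Lysis on that scale would clear the suspension and release ATP before collagen was added, which fits poorly with similar baselines, provided these were not merely set by re-zeroing each sample. Subtler injury is not excluded, but nothing here suggests it, and a lactate dehydrogenase assay can accompany the follow-up.

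The warranted conclusion is that pimpinellin inhibits collagen-induced aggregation and ATP release in washed human platelets in a concentration-dependent way, with half inhibition at roughly 15 μM, and merits further study. The results do not yet establish its target, its selectivity among agonists, or its activity in plasma or in vivo.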